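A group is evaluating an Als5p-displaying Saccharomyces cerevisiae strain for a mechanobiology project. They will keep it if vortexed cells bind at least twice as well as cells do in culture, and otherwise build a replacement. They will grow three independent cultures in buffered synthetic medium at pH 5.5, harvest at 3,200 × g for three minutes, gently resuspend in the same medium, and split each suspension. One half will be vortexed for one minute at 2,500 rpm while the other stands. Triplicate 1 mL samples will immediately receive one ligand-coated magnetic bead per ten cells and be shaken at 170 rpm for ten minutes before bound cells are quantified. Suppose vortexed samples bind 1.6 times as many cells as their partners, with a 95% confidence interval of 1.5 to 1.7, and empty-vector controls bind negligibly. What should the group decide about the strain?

The interval of 1.5 to 1.7 lies well below two, and with three independent cultures, each split into matched halves, I can't blame the shortfall on scatter. Negligible binding by the empty-vector cells ties the signal to Als5p, and using the same buffered medium throughout makes a pH shift unlikely. But the rule compares vortexed cells with cells in culture, and the standing half has been pelleted and resuspended. Does it still bind as it did in the flask?

Als5p responds to force. Pulling on it exposes an amyloid-forming segment, which lets the molecules cluster into patches that bind more strongly and outlast the stimulus. That is why vortexing should work at all. A yeast cell with a buoyant mass of a few picograms experiences roughly a hundred piconewtons at 3,200 × g, and in a pellet it also bears the load of the cells above. Even gentle resuspension must then pull apart cells whose adhesins have been pressed together. Such forces leave yeast healthy, but they are in the range that unfolds protein domains, and the assay follows with almost no time for recovery. Shaking at 170 rpm concerns me less, since it resembles what a growing culture already experiences.

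If harvesting partly activates both halves, vortexing can add only what remains of the response, and the ratio shrinks. Suppose cells in culture bind 10 units, harvested cells 13 and vortexed cells 21. The group would measure about 1.6 for a strain that actually achieves 2.1. A baseline rise of just 25 percent is enough to hide a doubling, and because every culture gets the same spin, the interval could remain tight.

I don't know that the harvest does this much, and the strain may still fail, but this result can't justify building a replacement. The group should hold on to it and repeat the comparison with samples taken straight from the cultures, never pelleted, adjusting bead numbers to keep one per ten cells. If vortexing still falls clearly short of doubling binding, they should replace it.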